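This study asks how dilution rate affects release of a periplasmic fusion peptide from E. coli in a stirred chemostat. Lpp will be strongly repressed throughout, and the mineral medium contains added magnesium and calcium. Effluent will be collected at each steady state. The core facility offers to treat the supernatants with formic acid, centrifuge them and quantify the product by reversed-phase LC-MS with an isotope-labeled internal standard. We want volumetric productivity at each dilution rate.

The primary measurement will be Tricine SDS-PAGE of whole supernatant. Lpp-depleted cells shed outer membrane vesicles, and peptide enclosed in them may never reach the column after acid treatment. A mass spectrometer cannot correct that loss, and neither can the labeled standard, which is added outside the vesicles.

After pelleting cells, we will heat unfiltered, unacidified supernatant in SDS sample buffer. Each gel will carry several dilutions, a purified peptide series and a sample taken before product induction. Following Coomassie staining, we will read the intact band within the standards' linear range. Titer in g/L is band micrograms per microliter of original supernatant. Productivity is titer times liquid volume fraction times dilution rate.

LC-MS will take over only if it agrees with the gel, within replicate error, on early, middle and late effluent covering every dilution rate. Where a clear band accompanies little signal, we will confirm its identity by immunoblot and report the gel value. Enclosure is an inference from one peptide and host, so this comparison will establish whether our process is affected.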